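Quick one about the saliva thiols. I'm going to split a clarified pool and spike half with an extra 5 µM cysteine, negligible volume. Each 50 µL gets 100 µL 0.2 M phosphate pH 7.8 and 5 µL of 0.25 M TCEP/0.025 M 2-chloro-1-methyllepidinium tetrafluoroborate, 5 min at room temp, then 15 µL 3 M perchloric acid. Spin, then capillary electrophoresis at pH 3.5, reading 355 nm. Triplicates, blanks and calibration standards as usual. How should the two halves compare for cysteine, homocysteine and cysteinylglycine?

Let's follow the added cysteine, which is 0.25 nmol per aliquot. In saliva it can oxidise to cystine or exchange into mixed disulfides, including those on proteins. That could shuffle the free forms of all three thiols, but we then add TCEP to about 8 mM, which releases them before protein is removed. Anything discarded during clarification was lost before the split, so it affects both halves equally.

Next, the thiols meet 125 nmol of label, with the phosphate keeping us around pH 7 despite the acidic TCEP. Could the label go onto amino or carboxyl groups instead? Those are more plentiful, but amines are mostly protonated here, carboxylates are poor nucleophiles in water, and thiolate reacts far faster than either. Side reactions would have to consume much of the label or produce a comigrating peak absorbing at 355 nm. Neither is likely in five minutes, and a constant background would cancel in the difference. The spike itself uses only 0.2% of the label, so it won't compete appreciably with the other thiols.

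Then we add perchloric acid, which stops the reaction and precipitates protein. The small, acid-stable thioethers should stay in the supernatant, and their differences in charge and size let us separate them at pH 3.5. We have diluted 50 µL to 170 µL, so the increment in the vial is about 1.5 µM. That is a modest signal for capillary UV detection in a salty sample, but both halves share the matrix, and identically processed standards account for the dilution and show whether sensitivity is adequate.

We should therefore find total cysteine about 5 µM higher in the spiked half, expressed as concentration in the original saliva. Homocysteine and cysteinylglycine should be the same in both halves, within measurement precision.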